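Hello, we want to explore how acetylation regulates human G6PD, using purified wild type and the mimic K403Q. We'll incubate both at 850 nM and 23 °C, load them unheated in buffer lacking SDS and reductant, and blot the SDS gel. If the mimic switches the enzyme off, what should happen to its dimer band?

You're asking a prerequisite for function to report function itself. An early requirement can be met while a later one fails, which makes things look too favourable. Drug-pulsed malaria parasites can likewise show more of an early sexual marker without yielding more sexual forms.

Pairing is your early requirement, and a strong band could persuade you that the mimic is harmless. In fact, expect more dimer despite little activity. Working G6PD runs as roughly 70% monomer, whereas K403Q, which binds structural NADP+ poorly, tends to stay paired and migrate slowly, probably because it is misshapen.

Measure each dimer band separately as a share of monomer plus all dimers, and treat a surplus of the slowest as damage. Not every laboratory sees this, so run three independent gels and assay both proteins' activity.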